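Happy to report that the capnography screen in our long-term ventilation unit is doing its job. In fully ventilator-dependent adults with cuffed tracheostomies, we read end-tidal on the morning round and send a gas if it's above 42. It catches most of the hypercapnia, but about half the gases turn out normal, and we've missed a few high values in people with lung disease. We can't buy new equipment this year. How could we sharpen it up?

I'd give each patient their own threshold. The gap between arterial and end-tidal CO2 is small in healthy lungs and wider in lung disease, so a single cutoff of 42 produces both your unnecessary gases and your misses.

Take two or three paired readings per patient while stable, using existing gases where the end-tidal was simultaneous. Add their average gap to the morning reading, and send a gas when that estimate exceeds your action level. For an arterial limit of 45 mm Hg, a gap of 2 gives a trigger of 43, while a gap of 10 gives 35. Use an agreed individual limit for chronic retainers, and also sample after a sustained rise of about 5 from baseline.

Standardise the reading too, with the same position, cuff sealed, and at least 15 minutes since suctioning or nebulisers. Check for a proper plateau, and repeat borderline values before sampling. If the trace is still climbing steeply at end expiration, it probably underestimates arterial CO2, so those patients need periodic gases regardless.

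In haemodynamically stable patients making no breathing efforts, you could also try a 10-second end-inspiratory hold, read the end of the first exhalation, set to last 4 seconds, then restore the settings. Alveolar gas mixes and slow units empty, largely closing the gap, so add no correction. Above 48 suggests hypercapnia, but lower doesn't exclude it. This is unproven in long-term ventilation, so check it against gases drawn just beforehand.

Recheck the gap every few months and after ventilator changes or chest infections, and take a gas for any clinical deterioration, since falling end-tidal can mean more dead space. Try the new rule on your existing records, then run both for a month, including some gases in screen-negative patients to count the misses.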